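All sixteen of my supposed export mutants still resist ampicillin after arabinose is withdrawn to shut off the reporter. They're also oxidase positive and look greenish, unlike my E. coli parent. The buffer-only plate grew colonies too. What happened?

You almost certainly selected a contaminant, probably Pseudomonas. E. coli is oxidase negative, whereas green pigment, a positive oxidase test and intrinsic ampicillin resistance all fit that genus. It could be P. aeruginosa, so keep the plates closed, follow your BSL-2 procedures and autoclave the isolates.

The buffer-only plate narrows down the source:

- The buffer is likeliest, because pseudomonads persist well in simple solutions. Replace it and its stocks with sterile, single-use aliquots.
- Spreaders, beads or tips come next. Use fresh sterile ones and clean the pipette.
- The plates could have been contaminated by an additive such as arabinose, especially if colonies are embedded in the agar. Filter sterilize new stocks and pour again.

To tell these apart, incubate an unopened plate, one spread with fresh buffer using your usual tools, and one spread with old buffer using a sterile disposable spreader. Give them two days at 30 °C. Growth on all three implicates the plates, while growth on just one identifies the tools or buffer.

Meanwhile, restreak the parent from the freezer and check that it is oxidase negative and ampicillin sensitive, going back to an earlier stock if it is mixed. Repeat the selection with fresh reagents, and patch new candidates on ampicillin with and without arabinose before doing anything else.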